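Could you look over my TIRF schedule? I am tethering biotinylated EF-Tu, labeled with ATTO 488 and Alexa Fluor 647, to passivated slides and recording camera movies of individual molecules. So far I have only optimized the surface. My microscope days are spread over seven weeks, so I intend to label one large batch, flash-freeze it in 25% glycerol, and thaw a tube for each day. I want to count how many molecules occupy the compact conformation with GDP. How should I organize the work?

Replace the large batch with small labelings shortly before your microscope days, and keep that protein unfrozen, on ice and dark. Freezing EF-Tu with these dyes can create a population at FRET efficiency 0.9–1, despite glycerol and rapid cooling. Tethering does nothing to screen it out, and you could score those traces as compact molecules.

First record never-frozen references with GDP and with a nonhydrolyzable GTP analog on your own slides. Before dilution, always incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, and keep 1 mM nucleotide present during imaging.

Start each day with GDP, and count the share of doubly labeled molecules above 0.9. If it exceeds the reference by more than fresh replicates vary, label again. Deleting those traces would also discard real compact molecules. Confirm the analog's shift toward compact, and collect at least three measurements from two purifications.

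Frozen tubes are backups, and each needs its own GDP check. The effect is an erratic practical observation whose frequency is unknown.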